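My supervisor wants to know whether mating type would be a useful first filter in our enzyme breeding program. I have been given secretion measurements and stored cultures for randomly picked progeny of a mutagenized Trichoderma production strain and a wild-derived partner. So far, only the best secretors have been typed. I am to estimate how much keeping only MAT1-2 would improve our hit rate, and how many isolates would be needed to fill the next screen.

Surviving progeny of a heavily mutagenized parent need not be half MAT1-2, even when picked randomly, because some meiotic products may die. I therefore cannot judge the best secretors against 50%. I will type 50–100 cultures regardless of secretion to get the overall fraction, p. The MAT1-2 fraction among top secretors, divided by p, estimates the filter's gain in hit rate. Even a minority there could mean enrichment. Filling k screening places takes about k/p isolates, plus a margin, so the overall fraction sets my workload.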